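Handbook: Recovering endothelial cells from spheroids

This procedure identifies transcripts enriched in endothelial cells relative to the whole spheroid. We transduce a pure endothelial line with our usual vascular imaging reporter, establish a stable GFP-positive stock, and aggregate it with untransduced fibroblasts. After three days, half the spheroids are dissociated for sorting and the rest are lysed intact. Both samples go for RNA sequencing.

Sorting on a familiar imaging reporter is customary, but misleads when other tissues activate it. In fly embryos, the tracheal btl enhancer also brings along midline, endoderm, amnioserosa and lateral ectoderm. Here only endothelial cells carry the construct, so the customary procedure holds.

1. Set the GFP threshold with untransduced cells, because they define background.
2. Collect live, positive singlets, because doublets can carry fibroblasts.
3. Compare their RNA with whole-spheroid RNA and call the profile endothelial, because fibroblasts cannot express a reporter they lack.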